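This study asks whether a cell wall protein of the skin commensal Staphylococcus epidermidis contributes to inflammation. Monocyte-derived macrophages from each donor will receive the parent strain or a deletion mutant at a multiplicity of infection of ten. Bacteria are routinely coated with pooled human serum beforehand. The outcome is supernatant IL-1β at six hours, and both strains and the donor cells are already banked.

**Primary comparison.** We will compare strains within donors at matched intracellular loads, obtained by titrating plated inocula. Comparing equal inputs is insufficient because extra ingestion of the mutant could offset weaker stimulation by each bacterium.

**Conditions.** Both strains will be run opsonized and unopsonized together, since serum can favor uptake of one strain and can separately dampen IL-1β. We will also compare growth in the assay medium.

**Load.** Brief centrifugation and 30 minutes of contact will precede an hour in antibiotics validated against both strains. Washed cells will be lysed and plated, and uptake expressed as a percentage of the inoculum. Parallel wells kept in antibiotics will supply six-hour cytokine and survival counts. Staining with different colors before and after permeabilization will check for ingested bacteria that plating misses.

**Dependence on ingestion.** Each strain and serum condition will be tested with cytochalasin D or vehicle, with inhibition confirmed by staining.

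**Interpretation.** A mutant deficit at matched loads will support a contribution. If verified inhibition leaves release unchanged, we will not invoke uptake. A deficit confined to unopsonized wells will not alone establish masking.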